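A hasty reader, seeing that "activated" vinculin forms no droplets with its partner talin, might decide that opening vinculin is irrelevant. But two contacts hold this adhesion protein shut, and the familiar mutant weakens only one.

Yield misleads similarly in bacteria engineered to put phosphoserine into proteins. In certain hosts, an ordinary amino acid goes in whenever insertion fails, so full-length product keeps accumulating. In each case a backup preserves the outcome.

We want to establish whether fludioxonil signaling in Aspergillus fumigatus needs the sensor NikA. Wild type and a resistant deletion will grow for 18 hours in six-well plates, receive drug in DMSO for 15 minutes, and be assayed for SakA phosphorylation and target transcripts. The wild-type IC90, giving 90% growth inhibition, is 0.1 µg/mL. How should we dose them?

A single deletion judged by a downstream readout is open to the same masking. NikA matches the weakened contact or the failed insertion, and any surviving response would make it seem less important than it is.

Vinculin's second contact can be mutated, but the backup here is unidentified, so we control it through concentration. Signaling needs NikA at 1 and 10 times the IC90, whereas at 100 times even the resistant mutant partly responds.

1. Verify the IC90 and express doses as multiples of it.
2. Treat both strains with DMSO alone and 0.1, 1 and 10 µg/mL.
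3. Compare each against its own DMSO control and untreated wild type.
4. Assign dependence from the lowest doses that clearly activate wild type.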